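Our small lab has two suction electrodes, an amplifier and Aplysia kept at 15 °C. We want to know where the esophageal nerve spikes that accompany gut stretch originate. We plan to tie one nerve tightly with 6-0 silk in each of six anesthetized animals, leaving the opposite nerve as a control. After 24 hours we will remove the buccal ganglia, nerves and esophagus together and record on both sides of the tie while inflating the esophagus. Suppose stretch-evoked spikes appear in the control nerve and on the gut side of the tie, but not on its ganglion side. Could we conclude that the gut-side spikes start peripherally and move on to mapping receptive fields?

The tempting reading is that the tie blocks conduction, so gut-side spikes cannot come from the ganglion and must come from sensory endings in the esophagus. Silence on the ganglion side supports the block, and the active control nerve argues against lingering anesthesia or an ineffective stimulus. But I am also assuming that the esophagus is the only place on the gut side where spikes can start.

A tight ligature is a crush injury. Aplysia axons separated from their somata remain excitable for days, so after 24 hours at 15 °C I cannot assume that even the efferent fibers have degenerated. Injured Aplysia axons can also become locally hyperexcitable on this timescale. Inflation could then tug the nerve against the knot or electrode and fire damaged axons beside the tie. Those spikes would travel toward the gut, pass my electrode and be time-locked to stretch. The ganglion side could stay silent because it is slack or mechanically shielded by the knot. But does anything in the result call for that explanation? Inflation also evokes spikes in the opposite nerve, which was never tied, so the preparation responds to stretch without a crush. Ordinary afferents explain both nerves at once. The injury account still needs those afferents for the control, then needs them to have failed on the tied side, and then needs a new stretch response at the knot to replace them. Since severed axons stay excitable, I have no reason to suppose they failed.

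Nor would irritable axons put the origin back in the ganglion. Output descending this nerve would reach my ganglion-side electrode and go no further, the opposite of the pattern described. That inference rests only on the conduction block, which is present as soon as the silk is pulled tight, so one day is ample.

I would conclude that the gut-side spikes start peripherally and begin mapping receptive fields. Light local probing of the wall, with the usual slack in the nerve, is itself the way to learn where the sensitive endings lie.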